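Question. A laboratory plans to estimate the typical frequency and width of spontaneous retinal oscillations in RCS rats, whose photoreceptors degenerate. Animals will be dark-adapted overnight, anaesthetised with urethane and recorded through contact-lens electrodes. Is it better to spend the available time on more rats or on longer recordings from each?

Model answer. Both options repeat one chemical exposure of the tissue under study. If that exposure alters function, more data only tighten the estimate of an altered value. Similarly, photographing more cells cannot correct the deformities that the live stain SiR-actin can cause.

The relevant exposure is anaesthesia. In rd1 mice, ketamine/xylazine gives a 10-15 Hz peak about 5 Hz wide, while urethane gives one at 7-8 Hz and about 1 Hz wide. The mechanism is unknown, so in rats an underestimate of both quantities is a suspicion only.

Spend the first animals testing it. Compare urethane with ketamine/xylazine at approved rat doses, omitting benzodiazepines, and check frequency against isolated retina. If urethane's peak is slower or narrower, adopt ketamine/xylazine, and use only its variation within and between rats to divide the remaining time.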